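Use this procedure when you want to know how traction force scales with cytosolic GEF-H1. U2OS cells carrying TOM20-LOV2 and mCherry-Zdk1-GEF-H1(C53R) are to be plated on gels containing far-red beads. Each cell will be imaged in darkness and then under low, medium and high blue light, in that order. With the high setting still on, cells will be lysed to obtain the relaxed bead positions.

These data arise as brighter light frees progressively more cargo from mitochondria. Its return in darkness is unreliable, which complicates experiments on relaxation, but these cells are lysed before any return is needed.

1. Keep the plain anchor, because it is sound for one-way release.
2. Read cytosolic mCherry by epifluorescence at each setting, avoiding the nucleus and packed mitochondria, which would distort the estimate.
3. Calculate traction against the relaxed image, which supplies the zero-force reference.
4. Plot traction against cargo for every well-imaged cell, since no recapture screen is required.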